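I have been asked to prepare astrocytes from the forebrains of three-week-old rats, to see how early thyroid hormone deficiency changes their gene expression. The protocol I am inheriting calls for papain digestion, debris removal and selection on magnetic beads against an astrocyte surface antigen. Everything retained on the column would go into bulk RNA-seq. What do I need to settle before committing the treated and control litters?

I need to know what the column retains. In myelinating mouse forebrain, ACSA-2 bead eluates can be about a third positive for the oligodendroglial marker O4, on thin evidence. For rats and my beads that is only a risk, but unequal contamination could imitate a hormone effect.

Prior anti-O4 bead depletion removes most of that signal in mice, though myelin transcripts can remain. I will stain pilot eluates from both groups for O4 on live, nucleated single cells. If those are common or unequal, I will deplete first and check that Mag falls relative to an astrocyte marker.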